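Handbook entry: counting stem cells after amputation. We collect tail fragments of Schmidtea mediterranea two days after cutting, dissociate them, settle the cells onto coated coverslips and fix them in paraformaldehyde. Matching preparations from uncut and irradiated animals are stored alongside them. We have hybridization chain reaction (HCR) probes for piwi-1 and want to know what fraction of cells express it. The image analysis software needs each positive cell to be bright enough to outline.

Use the ordinary HCR protocol for cells. Intact planarians need extra treatment because cells buried in tissue label dimly, and a soak in DEEP-Clear S1 after bleaching corrects this. These samples were dissociated, so no tissue lies between the reagents and the cells. They label well without S1.

1. Permeabilize with the usual cold 70% ethanol and rinse in SSC buffer. Probes only have to enter a single exposed cell.
2. Prehybridize for 30 minutes and hybridize at 37°C, so that probes pair with their targets.
3. Wash in probe wash buffer at the standard 37°C to remove loosely bound probes.
4. Rinse, equilibrate in amplification buffer and amplify at room temperature with 60 nM of each hairpin. Keep the time equal across coverslips so that they can be compared.
5. Wash out free hairpins, add DAPI to mark every nucleus, and mount in ProLong Glass to hold the cells still.
6. Set the threshold using irradiated and no-probe samples, which reveal background, then divide positive cells by total cells.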